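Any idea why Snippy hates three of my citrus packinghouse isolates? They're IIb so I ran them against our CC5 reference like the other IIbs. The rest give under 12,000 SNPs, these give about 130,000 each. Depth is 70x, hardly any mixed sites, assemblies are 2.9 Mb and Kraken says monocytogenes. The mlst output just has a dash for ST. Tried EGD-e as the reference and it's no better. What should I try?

They're most likely lineage III, or possibly IV. Some lineage III strains carry ORF2819, the IIb marker, and this lineage can be common in fruit packinghouses. That would explain clean genomes far from both CC5 (lineage I) and EGD-e (lineage II).

Run Mash or FastANI against references from all four lineages, including HCC23 (III) and FSL J1-208 (IV). Add L. marthii and L. innocua to catch the less likely possibility that Kraken mislabeled a relative. If placement is unclear, build a core-genome tree. Take the lineage from the genome and record IIb only as the PCR pattern.

The dash probably means a novel ST. In the mlst allele calls, a tilde marks a novel allele and a question mark a partial match. Submit new types to BIGSdb-Lm.

Then rerun Snippy on these three separately, using the closest reference or, to see whether they're one strain, the best of their own assemblies.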